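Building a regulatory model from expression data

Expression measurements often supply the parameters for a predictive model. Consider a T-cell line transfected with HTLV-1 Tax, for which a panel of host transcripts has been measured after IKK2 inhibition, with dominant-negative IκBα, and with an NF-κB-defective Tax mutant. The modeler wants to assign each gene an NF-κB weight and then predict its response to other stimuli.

The usual approach weights genes by induction lost, which can exaggerate NF-κB's contribution because all three perturbations can destabilize Tax protein, whatever its promoter or mRNA level. Published findings vary, so blot the same cultures for Tax. If it falls, titrate wild-type plasmid in uninhibited cells at constant total DNA and plot induction against Tax protein. Calculate the fraction retained as (observed fold change − 1) / (expected fold change at matched Tax − 1). Only values well below one support a separate NF-κB contribution, provided expected induction clearly exceeds baseline.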